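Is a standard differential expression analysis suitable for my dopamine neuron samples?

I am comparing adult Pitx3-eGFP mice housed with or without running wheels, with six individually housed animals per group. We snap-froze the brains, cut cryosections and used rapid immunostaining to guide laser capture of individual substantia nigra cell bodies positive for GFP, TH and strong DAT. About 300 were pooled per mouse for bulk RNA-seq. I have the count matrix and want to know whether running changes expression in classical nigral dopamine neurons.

Yes, the standard analysis fits these samples.

Pitx3-eGFP pools cause trouble when adult tissue is dissociated and every green cell is accepted as a dopamine neuron. The label extends to mostly medial, DAT-low neurons, of which about half are not dopaminergic, and that group can come through isolation far better than the classical cells. People in that position need an additional identity marker and a composition check against sections.

You picked your cells directly from sections, and each had to show TH and strong DAT. There was no dissociation for one type to survive better than another, and identity was established cell by cell before pooling. You can therefore proceed as follows.

1. Review library size, mapping rate, detected genes and coverage bias. RNA quality often varies after staining and laser capture, so check that it is comparable between groups.

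2. Keep one column of raw counts per mouse. Your sample size is six per group, however many cell bodies went into each tube.

3. Remove genes with too few reads to test, for example with filterByExpr in edgeR.

4. Normalise the libraries and inspect a principal component or multidimensional scaling plot for outliers and batch effects. Exclude a sample only for a documented technical reason.

5. Fit a negative binomial model in edgeR or DESeq2 with housing as the factor of interest. Include capture or library batch if there were several and both groups were spread across them.

6. Test running against control, apply the Benjamini–Hochberg correction, and report fold changes alongside adjusted p-values.

7. Give the capture criteria in your methods. Your conclusions apply to DAT-high nigral dopamine neurons, the population you set out to study, with the usual allowance for a little adjacent tissue in laser-captured material.

You do not need another reporter line or any reweighting for cell recovery.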